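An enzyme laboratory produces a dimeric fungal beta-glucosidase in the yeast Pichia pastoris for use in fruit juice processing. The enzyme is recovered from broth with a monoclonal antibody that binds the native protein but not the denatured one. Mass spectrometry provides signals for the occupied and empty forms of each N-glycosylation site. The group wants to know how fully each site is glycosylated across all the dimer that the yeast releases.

Consider one site, and let p be its occupancy across secreted dimers. Suppose occupied copies are recovered with probability a and empty copies with probability b. The purified sample then contains them in the proportion pa to (1 − p)b, giving a measured occupancy of:

m = pa / [pa + (1 − p)b].

For a partly occupied site, m equals p only when a equals b. Reading the antibody eluate as representative assumes this equality. Yet the antibody requires a particular fold, and an empty site anywhere might accompany a folding defect. That mechanism is unproven, but anything making a exceed b inflates m, however distant the epitope. Replication leaves a and b unchanged. Allow for errors of around 20 percentage points or more at some sites.

The procedure follows from making the two recoveries as similar as possible.

1. Specify the population. If the antibody eluate were the product, m would suffice. Here the target is all secreted dimer.
2. Express a tagged enzyme, since tag capture should depend much less on folding or glycans. Split at least two independent fermentations between tag and antibody purification.
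3. Because the tag also recovers other assembly states, isolate the dimer by size exclusion. Confirm its size on a native gel, without taking that as proof of native folding.
4. Process both portions identically and calculate glycosylated signal / (glycosylated + unglycosylated signal).
5. Compare the route difference with fermentation variability separately at every site, because averaging dilutes a localized bias.
6. Report the tag-route value as the estimate of p, and identify the route on every figure.

Conservation of material supplies a check. Measure dimers in the antibody flow-through. If a fraction f of dimers bound, p should equal fm + (1 − f) × flow-through occupancy.

The supporting evidence is slight and comes from a different protein, so no fixed correction is justified. A glycan that obstructs binding could even make b exceed a. With antibody data alone, report that fraction and note that overall vacancy may be substantially higher. Enzyme degraded before secretion escapes both routes.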